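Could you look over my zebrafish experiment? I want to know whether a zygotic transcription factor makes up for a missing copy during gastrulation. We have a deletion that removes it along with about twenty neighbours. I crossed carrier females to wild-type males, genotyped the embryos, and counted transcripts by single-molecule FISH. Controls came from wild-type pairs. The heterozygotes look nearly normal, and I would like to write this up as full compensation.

Writing it up now could present partial compensation as complete. Your carrier females make eggs with a reduced dose of many genes, which can raise expression even of a zygotic gene.

Cross carrier males to females of the control genotype, and repeat your original cross alongside. For each direction, divide the mean heterozygote count by the mean control count to get R. The fraction compensated is 2R − 1. If the directions disagree, report both and trust the carrier fathers. The evidence for this bias comes from flies, so your crosses must show whether it applies here.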